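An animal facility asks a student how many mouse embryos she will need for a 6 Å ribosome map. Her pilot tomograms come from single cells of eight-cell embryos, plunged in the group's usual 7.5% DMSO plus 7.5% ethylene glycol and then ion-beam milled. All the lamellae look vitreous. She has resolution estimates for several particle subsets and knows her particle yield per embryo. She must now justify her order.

**1. What would an immediate extrapolation get wrong?**

It would probably overstate the embryos required. Her cells received a whole-embryo dose of cryoprotectant, about three times their need. The excess weakens protein contrast and alignment while leaving the ice looking faultless.

**2. What should she change before calculating?**

She should repeat the pilot near the vitrification threshold. Isolated 6/8-cell mouse blastomeres freeze reliably with 2.33% of each agent, but incompletely with 1.75%. She should load them for three minutes at 1.75% and three at 2.33%, then plunge them well separated. Bracketing that final concentration will identify the lowest dependable dose on her equipment.

**3. How does the new pilot determine the order?**

She plots 1/d² against ln N, with d the resolution and N the particle count. The slope equals 2/B, and a smaller B means better data. From a fitted point (N₀, d₀), she needs N = N₀ exp[(B/2)(1/36 − 1/d₀²)] particles, which she divides by her yield per embryo. No established figure gives the saving from dose alone, so she must use her own fit.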